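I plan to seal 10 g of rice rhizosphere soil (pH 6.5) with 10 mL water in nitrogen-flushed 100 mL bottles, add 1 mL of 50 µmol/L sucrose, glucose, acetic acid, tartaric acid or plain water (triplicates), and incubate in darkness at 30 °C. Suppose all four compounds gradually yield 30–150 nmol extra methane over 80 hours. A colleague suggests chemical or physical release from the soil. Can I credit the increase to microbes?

The water bottles share the soil, liquid volume, flushing and temperature of the treated bottles, so ordinary outgassing of trapped or adsorbed methane should subtract out. The colleague's explanation therefore requires the compounds themselves to cause additional release.

The acids might do so by lowering pH or dissolving minerals, which water would not mimic. However, each bottle receives only 50 nmol of compound, giving about 4.5 µmol/L in the added liquid. That supplies at most 100 nmol of protons, whereas 10 g of soil typically needs roughly a hundred micromoles to shift one pH unit. Salting out and mineral dissolution are similarly negligible at this dose. The neutral sugars also produce the effect, and there is no plausible chemical route converting these compounds efficiently to methane in dark, anoxic soil at 30 °C.

A second question is whether the additions can account for the gas. Complete methanogenic conversion would yield about 300 nmol from sucrose, 150 from glucose, 50 from acetic acid and 63 from tartaric acid. The proposed range is therefore of the right order, provided the larger yields belong to the sugars. Any yield above its ceiling would point to stimulated breakdown of native organic matter, which is still microbial, or to variation in background production. A gradual rise over 80 hours also fits fermentation followed by methanogenesis.

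The increase can reasonably be credited to microbes, because the water control covers physical release and the additions are far too small to alter the soil chemistry appreciably. A parallel set with the methanogen inhibitor 2-bromoethanesulfonate would provide direct confirmation, although the reading does not depend on it. Showing that the methane carbon came from the added compounds themselves would require 13C-labelled substrates.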